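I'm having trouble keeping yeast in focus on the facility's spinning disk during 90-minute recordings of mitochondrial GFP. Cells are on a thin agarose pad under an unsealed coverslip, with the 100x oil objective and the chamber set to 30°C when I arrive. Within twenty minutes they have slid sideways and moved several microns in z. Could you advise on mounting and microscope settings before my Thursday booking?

Most likely the pad is drying and shrinking, which moves cells both sideways and in z. Make a 2% agarose pad in synthetic complete medium, about 1 mm thick, inside a spacer or Gene Frames. Add 1 to 2 µL of cells, let the liquid absorb, then add a no. 1.5 coverslip and seal with VALAP. Leave an air pocket beside the pad and keep cells sparse, because oxygen depletion alters mitochondria.

Thermal drift is the other likely contributor. Ask for the chamber to be switched on at least two hours early, with the objective and oil inside, and let the mounted slide settle for 15 minutes. To tell the two apart, image beads dried onto a coverslip for 20 minutes. If they drift too, the microscope or slide holder is contributing.

Use hardware autofocus if fitted. Start with a 7 to 8 µm stack at 0.4 µm steps every two minutes, using 50 to 100 ms exposures and low 488 nm power. Check that buds keep growing and mitochondria stay tubular. Small sideways shifts can be corrected afterwards in Fiji.

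If pads still move, coat a glass-bottom dish with 1 to 2 mg/mL concanavalin A, let cells attach for ten minutes, rinse and add warm medium. I'd bring one on Thursday as a backup.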